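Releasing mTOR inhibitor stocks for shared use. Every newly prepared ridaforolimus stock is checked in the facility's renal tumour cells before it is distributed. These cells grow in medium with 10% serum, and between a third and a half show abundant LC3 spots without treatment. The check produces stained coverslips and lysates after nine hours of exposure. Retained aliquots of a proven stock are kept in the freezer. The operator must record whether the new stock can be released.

1. Find out which way the proven stock moves LC3 at your dose and time before setting criteria. Where basal flux is high, active drug can clear autophagosomes faster than they form, so demanding an increase can fail good stocks. Evidence for this comes from one line at a high dose.
2. Derive limits from treated-to-vehicle ratios in at least three independent reference runs, because no universal range exists. Keep medium and subconfluent density constant.
3. Include vehicle, drug, 40 µM chloroquine and the combination. Blocking lysosomes tests whether a fall depends on degradation. Monitor viability, since the combination can kill cells.
4. Score 200 or more methanol-fixed cells per condition as the percentage exceeding 20 puncta, and blot LC3-II against actin.
5. Read phospho-S6 against total S6 without chloroquine, which can partly restore phosphorylation.
6. If the reference lowers LC3, release stocks that lower both measures into range, show no fall with chloroquine, and abolish phospho-S6. Otherwise, quarantine and retest.
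7. Void the run if the reference fails or chloroquine alone causes no accumulation, because the assay is then uninformative.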